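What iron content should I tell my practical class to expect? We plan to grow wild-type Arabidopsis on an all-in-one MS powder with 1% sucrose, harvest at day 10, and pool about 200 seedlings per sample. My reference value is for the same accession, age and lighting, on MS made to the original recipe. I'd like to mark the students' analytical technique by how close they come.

Seedling-to-seedling variation is what people usually fear, but pools of 200 will smooth that out. The weaker link is carrying a number over from one source of material to another. A shared name leaves room for unshared contents, and their effects get pinned on whatever you meant to assess. Dried microalgae, for instance, can look unduly toxic to cultured cells because of something that washes off the powder, possibly leftover salts.

Your powder could have a passenger too, and the students would take the blame. Commercial MS sometimes includes citrate (one product has 50 µM), whereas the original recipe doesn't. It can lower seedling iron, as well as produce zinc differences between genotypes. If yours contains it, expect even careful students to tend below the reference. I can't say by how much, or how many brands are affected.

Make the class's baseline plates from individual salts, supplying iron as 27.8 mg of ferrous sulfate heptahydrate with 37.3 mg of disodium EDTA dihydrate per litre. Add 50 and 100 µM citrate to separate portions as labelled treatments, keeping everything at pH 5.7. Measure seedlings from each yourself before setting the expected values.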